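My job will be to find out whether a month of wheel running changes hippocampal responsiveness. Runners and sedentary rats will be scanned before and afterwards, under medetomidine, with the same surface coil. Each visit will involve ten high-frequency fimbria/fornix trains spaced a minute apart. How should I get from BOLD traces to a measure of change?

Subtracting one visit from another assumes that I am sampling the same state twice. If a subject can respond in two modes, a switch between them will look like change.

These rats can switch. In around half of sessions the first hippocampal response stays high, probably owing to afterdischarges, and even the late responses are bigger. A runner going from brief to prolonged would seem to have gained from exercise, and baseline correction wouldn't rescue me.

So I'll classify every scan afresh, with groups coded, by how quickly its first response returns to baseline. I'll average trains five to ten, each relative to its preceding 12 seconds, then compare runners with sedentary rats within class at each visit. Within-class change scores need matching labels at both visits. Since running might affect the labels themselves, I'll also report their counts and the result from all rats.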